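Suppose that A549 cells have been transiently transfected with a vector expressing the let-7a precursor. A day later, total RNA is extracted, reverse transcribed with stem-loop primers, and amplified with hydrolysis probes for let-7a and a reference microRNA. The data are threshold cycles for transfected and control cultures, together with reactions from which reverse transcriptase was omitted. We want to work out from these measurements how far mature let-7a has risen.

Most people would confirm that the no-RT wells are empty and then report 2^(−ΔΔCt). To see what this assumes, follow the templates into the PCR.

Let M be the amplifiable template made from mature let-7a. Vector DNA also survives extraction and can supply template in two ways. A small amount, A, amplifies directly. A larger amount, B, arises during reverse transcription, probably because the enzyme copies DNA. The probe does not distinguish these products from the intended one.

The complete reaction therefore measures M + A + B, whereas the no-RT well measures only A. An empty well places no useful limit on B. We need a control that keeps the reverse transcriptase and removes the DNA.

Define ΔCt = Ct(let-7a) − Ct(reference), and let Q be the reference template. Assuming doubling each cycle, an unaffected reference and complete digestion, the following hold for a constant k:

Mock-treated RNA gives 2^(−ΔCt mock) = k(M + A + B)/Q.

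DNase-treated RNA gives 2^(−ΔCt treated) = kM/Q.

Dividing gives the inflation, F = (M + A + B)/M = 2^(ΔCt treated − ΔCt mock).

The procedure follows from this.

1. Make up 20 µL containing 5 µg RNA, 2 µL of 10× buffer, 40 units of RNase inhibitor and 4 units of RNase-free DNase I. Make a mock lacking DNase.
2. Incubate both for one hour at 37°C, add EDTA to 5 mM, inactivate for 10 minutes at 75°C, and place on ice.
3. Quantify again, dilute to 2 ng/µL, reverse transcribe 5 µL in 15 µL, and amplify.
4. Test the digestion assumption on RNA-free vector, whose signal should disappear with DNase.
5. Compute F. It must be measured, since it depends on the assay and evidence covers only a few. If it is indistinguishable from one, DNA contributes little.
6. Report the rise as 2^(ΔCt control − ΔCt transfected), using treated RNA for both.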